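What do today's two readings have in common?

Halfmers, messenger RNAs bearing an extra small ribosomal subunit, look like a handy measure of ribosome splitting by ZNF598. Yet drug-stalled cells lacking that protein still show them, possibly because stalled initiation complexes sediment in the same places.

The protease SPRTN can trim so little from histone H1 that cut and intact protein run as one gel band. A dye on the tail's tip reveals the cut.

Both warn me that a shared position need not mean a shared identity, though the first explanation is unproven.

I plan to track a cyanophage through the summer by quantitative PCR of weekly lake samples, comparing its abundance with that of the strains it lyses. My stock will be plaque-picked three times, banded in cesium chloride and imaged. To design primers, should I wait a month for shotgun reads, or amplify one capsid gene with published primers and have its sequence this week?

My grounds for saying "a cyanophage" would be one position and one outline. Unlike things that match on those counts get lumped together. My band is like the H1 band, and another phage could sit in it as the clipped protein does. The published primers might amplify only one member, and I would spend the summer comparing it with its companion's hosts.

Nor can I lean on the picking. Distinct phages that look alike can remain together after three rounds and banding, even within single plaques. That rests on scant evidence and has no known explanation.

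I'll wait for the shotgun reads, using DNA from nuclease-treated particles. I'll assemble all clean reads de novo and count genomes with their own terminase, portal and capsid genes. If I find several, I'll design primers for each and screen lysates from fresh plaques. Meanwhile, my host list describes the stock.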